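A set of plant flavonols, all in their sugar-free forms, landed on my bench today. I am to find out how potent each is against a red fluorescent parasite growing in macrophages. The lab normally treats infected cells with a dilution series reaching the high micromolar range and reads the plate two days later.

I need slides from the start. At tens of micromolar, these aglycones can contribute light even in a red channel, and neither washing nor subtracting blanks reliably removes it. An active compound could appear inert.

After fixing and staining, I will examine 200–500 macrophages per culture and multiply percentage infected by average amastigotes per infected cell. Each IC50 comes from fitting 100 × (1 − treated value/vehicle value) against dose. Since safe concentrations are not well established, I will keep only those plate readings whose matching uninfected, treated, washed cells stay within vehicle variation.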